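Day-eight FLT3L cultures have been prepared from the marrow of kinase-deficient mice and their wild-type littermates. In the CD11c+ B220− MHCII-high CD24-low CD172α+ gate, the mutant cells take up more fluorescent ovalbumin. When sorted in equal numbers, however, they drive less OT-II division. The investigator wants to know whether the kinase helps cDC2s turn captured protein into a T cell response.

A gate's arithmetic mean fluorescence is the weighted average of its members. This gate contains both cDC2s and CD115+ CX3CR1+ DC-lineage precursors. If the precursor fraction is f, then:

Mean uptake = f × precursor uptake + (1 − f) × cDC2 uptake.

Precursors capture much more protein, so the mean rises with f. They also prime poorly, so a well of N sorted cells holds only about N × (1 − f) good presenters. Because f can reach a half or more, a shift in composition alone could explain both observations. Neither MHCII nor Zbtb46 reveals f, since precursors express both, and choosing CD83− cells increases it. The terms must therefore be measured separately.

1. Stain for the existing markers plus viability, CD115, CX3CR1 and CD83. Work cold, because CD115 is easily lost.
2. Apply the original gate to live singlets, then display CD115 against CX3CR1 with fluorescence-minus-one boundaries. **Take double-negative cells as cDC2s**, and keep double-positive cells as the comparator.
3. Divide the cDC2s into CD83− immature and CD83+ mature cells. Record all three frequencies in each genotype, since the expected proportions rest on limited evidence.
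4. Obtain each uptake term by giving fluorescent ovalbumin for one hour at 37°C and at 4°C, subtracting the cold signal within each subset.
5. Obtain priming by pulsing cultures with 100 µg/mL ovalbumin for 30 minutes, washing and sorting. Titrate each subset against 25,000 naive OT-II cells for three to five days. Follow survival, because precursor death may contribute to weak priming.
6. Check that wild-type cDC2s show modest uptake, prime strongly and form clusters with dendrites overnight.

If the genotypes differ in f while matched subsets behave alike, composition explains the result. A difference that persists within matched double-negative subsets supports a role for the kinase in cDC2 function.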